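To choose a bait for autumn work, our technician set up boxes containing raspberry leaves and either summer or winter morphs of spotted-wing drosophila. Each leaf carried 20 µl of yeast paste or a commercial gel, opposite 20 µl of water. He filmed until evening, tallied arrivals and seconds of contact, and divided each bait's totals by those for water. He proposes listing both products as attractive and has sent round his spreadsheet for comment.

The denominator needs another look. Water at that volume may be gone in an hour or so, and a lasting droplet with no food in it can draw several times as many visits. His ratios could be large without either recipe contributing anything.

I recommend repeating the assay with four pairings: yeast against agar, commercial gel against agar, agar against water, and yeast against commercial gel. For the blank, he should dissolve agar alone in hot water and dispense 20 µl once it is cool enough to spare the leaf. The 1–2% range is an unvalidated starting point, so a fly-free pilot should confirm that droplets stay raised. He should randomise sides, supply drinking water, note drying times and keep scoring dried spots.

Each pairing and morph needs its own within-box analysis of visits and of contact time, repeated for the period before drying. Bait-to-agar ratios with confidence intervals should lead the report. Should agar beat water while a bait fails to beat agar, attraction beyond a non-nutritive droplet has not been shown. That would neither prove equivalence nor rule out feeding stimulation.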